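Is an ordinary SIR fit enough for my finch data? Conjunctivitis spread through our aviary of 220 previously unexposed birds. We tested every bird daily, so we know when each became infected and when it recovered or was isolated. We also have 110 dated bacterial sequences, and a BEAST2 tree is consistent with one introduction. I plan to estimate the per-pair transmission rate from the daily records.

Yes. Assuming even mixing, divide total new infections by the sum of each day's susceptible count times its infectious count.

Concern arises when sequences must supply both population size and transmission rate. BEAST2 v2.1.3's default birth-death SIR analysis may overshoot size around fivefold and undershoot transmission around tenfold. Approximate Bayesian computation with a tree-shape kernel handles those better, although BEAST2 wins on removal and sampling. Reports conflict, so check by simulation if you ever take that route.

Your estimate comes from directly observed birds, so that bias cannot enter it.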